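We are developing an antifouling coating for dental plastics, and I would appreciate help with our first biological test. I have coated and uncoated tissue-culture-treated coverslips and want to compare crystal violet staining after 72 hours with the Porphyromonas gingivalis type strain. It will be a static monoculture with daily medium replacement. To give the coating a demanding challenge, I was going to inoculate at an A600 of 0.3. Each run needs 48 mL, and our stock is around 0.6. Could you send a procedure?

A demanding challenge is one that builds a strong biofilm on the uncoated control, and I would begin at 0.01 to get it. With this bacterium, raising the inoculum can lower the attached biomass or stop a film forming altogether. At 0.3, both sets of coverslips might come out clean, telling you nothing about your coating. A start of 0.01 takes hold even though you remove medium every day.

Prepare brain heart infusion with hemin and menadione, and allow it no less than 48 hours to pre-reduce. Grow the starter anaerobically for 48 hours, wash it in PBS once, and suspend the pellet in the prepared medium. Measure the A600 at this point.

Work out the dilution from stock volume = (0.01 × final volume) / stock A600. With your figures, mix 0.8 mL of stock into 47.2 mL of medium. Dispense it over the coverslips and incubate without oxygen for 72 hours, changing around 75% of each well's medium daily. Give one gentle PBS rinse and stain. Include sterile-medium coverslips of both kinds and subtract their readings, because the coating may bind dye itself.

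Before the main experiment, confirm the density. Support for the inverse relationship is thin, amounting to one group's observation without a known threshold or mechanism. Set up 0.003, 0.01, 0.03, 0.1 and 0.3 from each of three independent starters, and see which leaves the strongest corrected stain on rinsed controls. Repeat this on the coating, since a new surface may respond differently, and compare the materials at matching densities. Verify with species-specific qPCR, which will also detect dead cells and free DNA. Revisit the range if you alter the strain, medium or incubation time.

Whenever a control comes out bare, look at its well. Turbidity suggests an attachment failure, so reduce the inoculum before you try increasing it. Clear medium suggests a growth failure, so confirm that the cells are alive and conditions are anaerobic.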